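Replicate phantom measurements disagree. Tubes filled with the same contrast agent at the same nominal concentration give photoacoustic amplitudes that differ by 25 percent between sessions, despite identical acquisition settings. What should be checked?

Check tube position and delivered light first, since identical settings guarantee neither. Fix the tube in a rigid holder, confirm its depth on ultrasound, warm up the laser, clean the fiber output and measure pulse energy there.

Next, check bath temperature. Signal from aqueous samples rises roughly 4 percent per degree Celsius near room temperature, so a few degrees could explain much of the difference. Use fresh, degassed water at a fixed temperature. Then confirm each preparation's absorbance, because agents can settle, aggregate or bleach.

To separate these causes, image a sealed India ink reference alongside the sample. If both change together, suspect the setup. If only the agent changes, suspect the preparation. Should variation persist, report the ratio to that reference, averaged over three fresh fills.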